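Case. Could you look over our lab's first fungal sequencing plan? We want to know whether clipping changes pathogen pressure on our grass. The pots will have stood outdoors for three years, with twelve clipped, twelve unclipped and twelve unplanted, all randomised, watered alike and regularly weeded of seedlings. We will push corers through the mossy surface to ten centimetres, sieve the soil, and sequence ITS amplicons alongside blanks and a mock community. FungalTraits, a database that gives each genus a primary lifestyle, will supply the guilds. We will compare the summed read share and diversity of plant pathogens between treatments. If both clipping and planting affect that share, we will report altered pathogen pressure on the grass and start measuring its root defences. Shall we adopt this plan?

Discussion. Your randomisation and equal watering make position and irrigation unlikely explanations for a treatment effect, and the blanks and mock community cover contamination and gross sequencing bias. Weeding removes stray seedlings as alternative hosts. The harder question is whether clipping and planting could both change the pathogen share while nothing changes for the grass.

The mossy surface offers a way. Moss is a plant too, it is not being weeded out, and your corer will carry it into the sample. Dense grass shades it, clipping lets light through, and unplanted pots leave it fully exposed. After three years, its abundance could easily differ among all three treatments. From general knowledge of these fungi, mosses harbour parasites, endophytes and decomposers, some in genera labelled as plant pathogens. FungalTraits' primary lifestyle will not tell you which plant they were living on, and sieving will not remove fine fragments or their DNA.

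The unplanted pots look like a safeguard, but they change the light reaching the moss as well as removing the grass. Both of your required effects could therefore appear through moss alone. I cannot say that they will, but nothing in the design distinguishes that outcome from the one you hope for.

Read share has a related weakness, since it can rise when other fungi decline, for example if clipping reduces the root carbon feeding them. Comparing diversity would not settle either problem, because moss could contribute extra taxa as well as extra reads.

I would keep the pots but change the sampling and the decision rule. Slice the moss and the surface layer beneath it off every core at a fixed depth, and sequence that separately from the underlying soil, so you can see where any difference lies. Also sequence washed grass roots from the clipped and unclipped pots, checking whether the responding taxa are plausible grass pathogens that actually occur there.

I am fairly sure the original plan cannot support a claim about pathogen pressure. Start the defence work only if the shift appears in the roots, and describe it meanwhile as a change in the relative abundance of putative pathogens.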